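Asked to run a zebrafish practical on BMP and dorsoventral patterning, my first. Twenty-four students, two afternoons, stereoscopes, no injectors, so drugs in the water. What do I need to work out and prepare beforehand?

The main thing to work out is timing, because BMP inhibitors must go on before gastrulation for strong dorsalization. Book consecutive afternoons: embryos fertilized at 9 am and kept at 28.5°C reach 30 to 50% epiboly around 2 pm, and can be scored the next day.

- Rehearse with DMH1, which is more selective than dorsomorphin. Try 0.1 to 10 µM at the actual class time, then pick a mild and a strong dose. If effects are weak, treat younger embryos.
- Book about fifteen fish pairs with dividers. Twelve student pairs, each with three dishes of fifteen embryos, need 540, so aim for 800.
- Aliquot 10 mM stock in DMSO and prepare a matched DMSO control. Set out E3, six-well plates, pipettes, forceps, tricaine and gloves.
- Make a scoring sheet from your rehearsal photographs, running from C1 (reduced ventral tail fin) through coiled tails to C5 (usually lysed by the next day).
- Confirm local animal and chemical waste rules, and finish before five days of development.

On the first afternoon, students stage, treat and predict outcomes. On the second, they dechorionate, score coded dishes and pool their counts. Have them record deaths too, or the strongest phenotype disappears from the data.

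Treat a backup set yourself, and photograph it that evening, when dorsalized embryos are strikingly elongated.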